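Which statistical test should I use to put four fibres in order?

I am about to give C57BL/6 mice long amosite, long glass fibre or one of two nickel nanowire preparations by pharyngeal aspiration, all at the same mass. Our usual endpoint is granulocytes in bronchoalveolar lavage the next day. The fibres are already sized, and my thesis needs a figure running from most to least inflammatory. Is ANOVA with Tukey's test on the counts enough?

The larger risk lies in the counts themselves. Lavage retrieves only loose cells from airspaces the saline enters. Long mineral fibres such as amosite can cause congestion, cell aggregates and thickened interstitium, which may hold cells back. Your most damaging sample could finish below the nanowires, and no test on those counts would reveal it. You need sections of unlavaged lung from the same time point.

1. Split each group into lavage and histology mice before dosing, including vehicle, short-fibre and long-fibre controls. If mice are limited, consider tying off one lung for sections and washing the other with less fluid.
2. Match or state fibre numbers, because equal masses can differ severalfold. Divide dose mass by mean fibre mass, which is density × π × diameter² × length / 4.
3. Wash whole lungs three times with 0.8 mL of cold saline and note what comes back. Granulocyte number is total cells × granulocyte fraction.
4. Fill the unwashed lungs with 10% formalin, embed the lobes flat and cut 4 μm sections for haematoxylin and eosin. Take all lobes, as the damage is uneven.
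5. With labels hidden, grade the extent of infiltrates, early granulomas and interstitial thickening on a preset scale. Look around bronchioles and vessels too.
6. Plot grades beside counts, and rank where they agree. If a fibre has severe lesions but a middling count, that count is probably too low, so show the fibre as tied or unresolved. Reserve "weak" for fibres low in both panels.

There is little evidence on how often reversals happen, and trapping is an untested explanation, so don't adjust the numbers. Check your own long-fibre control instead. If it shows up only on slides, the lavage order is unreliable. Poor fluid return is another clue, although good return doesn't rule out trapped cells. Keep your thesis claims to acute inflammation.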